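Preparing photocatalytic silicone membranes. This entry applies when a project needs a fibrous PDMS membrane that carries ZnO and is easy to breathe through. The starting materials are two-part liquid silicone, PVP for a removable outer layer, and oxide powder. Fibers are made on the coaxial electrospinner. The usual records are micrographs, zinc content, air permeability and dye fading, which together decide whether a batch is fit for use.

A quick verdict based on fresh fibers and dye fading can pass a membrane that is practically airtight. ZnO spun in the PVP can leave the silicone fused after curing and washing, even at roughly 1 wt% retained.

1. Keep ZnO out of both feeds. This matters most, because it prevents contact with uncured silicone.
2. Spin onto mesh at 100 °C and maintain that temperature for 24 hours to set the network.
3. Rinse with ethanol three times to uncover the silicone.
4. Cover the supported mat with ZnO in isopropanol at 0.1–0.35 mg/mL. Provide 4–14% of the membrane's weight, since large excesses aggregate. Divide ZnO mass by concentration to obtain the volume.
5. Attach the particles with 365 nm light (5 mW/cm², two hours), then rinse and dry.
6. Inspect for fusion and measure airflow before activity, aiming for a mask-like 80–180 L/(m²·s) at 100 Pa. Include several blanks, because plain mats vary widely.
7. Test filtration separately, because alcohol removes electrostatic charge.

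Support is limited to ZnO, PDMS and PVP, so repeat these checks after any substitution.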